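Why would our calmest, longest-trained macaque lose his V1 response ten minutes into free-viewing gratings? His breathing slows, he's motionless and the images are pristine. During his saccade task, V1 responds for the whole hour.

He's almost certainly falling asleep. Slow breathing, stillness and pristine images are just what you'd expect from a comfortable monkey with nothing to do. Once his lids droop, the gratings stop driving V1 effectively. The saccade task keeps him awake, and its hour of good responses argues strongly against a scanner or vascular problem.

To confirm it, check eye video around the ten minute mark for drooping lids, a shrinking pupil and slow drifts replacing saccades. Without video, look for tracker dropouts. Then split blocks by eyes open versus closed, and the response should largely follow. If he's alert but looking away, he's bored, and the same fixes apply. Adaptation is worth pursuing only if the response fades while he's alert and looking at the screen, in which case lengthen the blanks.

For the next session, I'd do the following:

1. Reward fixation on a small central spot within a window of about 2 degrees. Give juice every 2 to 3 s, speeding up as he holds, with the same rule during gratings and blanks so reward doesn't confound the contrast.
2. Keep runs to 4 or 5 minutes, alternate them with saccade runs, and vary grating orientation and direction.
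3. Schedule gratings early, while he's most motivated, and keep drops small so he doesn't fill up.
4. Set an inclusion rule beforehand, such as fixation for at least 80 to 85% of each block.

If he still drifts off, have him report an occasional dimming of the spot. If free viewing is essential, reward him for keeping his gaze anywhere on the display and play short movies between runs.

Your existing data are probably partly usable, so keep the early blocks and use the eye or breathing traces to set the cutoff. Check your other animals' passive runs too, because quality control based on motion alone favors the very runs in which they were asleep.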